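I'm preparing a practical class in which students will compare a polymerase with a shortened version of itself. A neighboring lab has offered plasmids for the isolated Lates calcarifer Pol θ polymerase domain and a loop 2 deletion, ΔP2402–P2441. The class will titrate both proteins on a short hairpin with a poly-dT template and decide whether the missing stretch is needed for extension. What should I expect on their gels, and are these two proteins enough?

Expect similar ladders from the two proteins, and yes, the pair is enough.

Loop deletions become hard to interpret when they also remove a substrate contact. In this polymerase, that happens when the cut runs through R2448, the boundary arginine whose loss severely impairs hairpin extension. Your deletion stops at P2441 and keeps both R2448 and the other hinge residue, K2395. It retains roughly wild-type activity. When activity survives a deletion, the missing segment is dispensable in that assay, so there is no defect to apportion and no need for additional constructs.

Have the students dilute each enzyme across 0.5–500 nM. They should incubate it with 1 μM hairpin, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C, then compare lanes at matching concentrations. Remind them that an endpoint gel could miss modest differences in rate or processivity, and that it does not test lesion bypass or end joining.

Accept the two plasmids and run the class as planned. If the ladders match, students should conclude that this stretch is not needed for hairpin extension.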